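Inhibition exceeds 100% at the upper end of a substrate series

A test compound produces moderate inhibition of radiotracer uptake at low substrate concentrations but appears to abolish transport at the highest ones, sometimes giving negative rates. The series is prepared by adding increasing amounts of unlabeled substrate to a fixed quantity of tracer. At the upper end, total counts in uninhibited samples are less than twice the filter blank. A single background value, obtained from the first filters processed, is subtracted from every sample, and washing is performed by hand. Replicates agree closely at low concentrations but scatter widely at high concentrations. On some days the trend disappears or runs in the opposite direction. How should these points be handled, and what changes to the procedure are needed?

The upper points should be treated as below the quantification limit and provide no evidence of stronger inhibition. Unlabeled substrate reduces specific tracer counts while filter background remains, so small blank errors produce negative rates. The daily reversals suggest that washing drifts during each run.

Apply one exclusion rule to whole substrate concentrations, based on the uninhibited controls, such as requiring totals of at least three times background. Show the excluded values, but do not cap them at 100% or delete only the negatives. If the remaining range does not approach saturation, repeat before assigning Vmax or a mechanism.

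For the repeat, make these changes:

- Run triplicate blanks at every concentration, using a saturating reference inhibitor or transporter-free material.
- Process matched control, compound and blank samples together, randomizing their order and that of the concentrations.
- Standardize washing, for example with three rapid 4 mL ice-cold washes at constant vacuum. For cationic tracers, presoak glass fiber filters in 0.3% polyethyleneimine.
- Increase material or incubation time within the linear range. Extra tracer helps little if filter binding rises proportionally.

First, run identical blanks at the start, middle and end of a mock series to distinguish drift from random scatter. If the signal remains inadequate, stop near five times Km and compare full inhibitor curves at low and high usable substrate concentrations.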